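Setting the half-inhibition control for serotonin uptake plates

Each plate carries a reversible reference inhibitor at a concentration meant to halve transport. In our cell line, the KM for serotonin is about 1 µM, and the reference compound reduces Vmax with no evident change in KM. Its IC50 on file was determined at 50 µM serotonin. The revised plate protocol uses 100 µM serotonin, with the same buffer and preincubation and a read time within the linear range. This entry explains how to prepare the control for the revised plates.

The natural first choice is to carry over the IC50 on file, and here that is correct.

1. Record the fractional saturation for each protocol as [S]/(KM + [S]). The values are about 0.98 and 0.99. Carrying over an IC50 becomes risky when it was measured on mostly resting transporters and is applied to busy ones. Cycling builds up the inward-facing form, which can strengthen an inhibitor severalfold even though KM seemed constant. Both of our protocols already saturate transport, so the mix of conformations barely changes.

2. Dilute the reference compound so that its final concentration equals the filed IC50. No additional substrate series is needed, because any potency gained from inward-facing transporters is already included in that number.

3. Follow the stated buffer recipe and timing, because ion gradients and equilibration can affect potency.

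4. Include vehicle wells and fully blocked wells, since these define the range of specific uptake.

5. Subtract the blocked signal and apply the usual acceptance limits. The control should give about half of the vehicle rate.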